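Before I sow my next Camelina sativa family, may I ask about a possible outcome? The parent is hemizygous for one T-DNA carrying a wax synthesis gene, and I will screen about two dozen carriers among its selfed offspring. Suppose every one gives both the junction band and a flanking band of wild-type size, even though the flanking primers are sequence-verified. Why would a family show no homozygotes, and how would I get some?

You could already have them. In a homozygote, both target copies are too long to amplify, and the flanking primers can instead produce a same-sized band from a related locus. This is known at one Camelina insertion site. The template is probably a homeolog in another subgenome. Earlier verification doesn't exclude it, because those same primers give correct reads in hemizygotes.

Counts can't separate hidden homozygotes from missing ones, so sequence each carrier's own flanking and junction products, plus a wild-type flanking product. Compare the flanking reads with the junction's genomic portion at positions that distinguish the related copies.

Plants that consistently mismatch, while the wild type matches, are probable homozygotes. Make new primers that sit farther apart and also have more 3' mismatches to the homeologs. Call a carrier homozygous if its band disappears while the wild type and on-target siblings keep theirs.

If all your carriers read on target, suspect that the insertion is abnormal. The reason for that pattern is unknown, with a lethal deletion or rearrangement only an untested idea. In that case, start with an independent insertion line.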